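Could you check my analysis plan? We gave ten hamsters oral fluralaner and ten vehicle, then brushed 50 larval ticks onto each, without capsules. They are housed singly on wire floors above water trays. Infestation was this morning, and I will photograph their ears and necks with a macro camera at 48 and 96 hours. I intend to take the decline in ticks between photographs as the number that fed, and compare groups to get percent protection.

Take your endpoint from the trays. Photographs miss hidden feeders and include dead larvae still attached, while larvae coming into view cancel out departures, so the decline can exaggerate protection. Starting today, search each tray twice daily through day 4, or longer if feeding continues, and count replete larvae. Protection is 100 × (1 − treated mean / control mean), using counts per hamster. Keep those larvae about eight weeks and recalculate with the nymphs that emerge. List every hamster's yield, because one underdosed animal may supply all the survivors.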